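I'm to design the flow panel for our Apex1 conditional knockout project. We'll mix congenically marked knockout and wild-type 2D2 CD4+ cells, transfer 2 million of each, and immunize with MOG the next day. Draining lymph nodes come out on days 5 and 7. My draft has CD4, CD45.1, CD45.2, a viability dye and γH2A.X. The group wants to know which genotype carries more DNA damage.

These data will come from cells multiplying hard after meeting antigen, and healthy proliferating CD4+ cells are already strongly γH2A.X-positive. In lymph nodes, Apex1-deleted cells show less signal even while abasic sites build up. My draft could therefore make the damaged population look like the healthier one.

What I need most is a lesion count. I'll label the donor cells with a division dye and add a day 4 harvest. I'll sort each genotype into 0, 1–2 and more than 2 divisions, extract DNA, and quantify abasic sites with an aldehyde-reactive probe. Cleaved caspase-3 and annexin V will cover apoptosis.

γH2A.X can stay, with naive and activated wild-type controls. Not every lab gets the same direction, so I should establish ours. I'll add a DNA stain and compare live cells within each host, early and late, both overall and matched for division and DNA content. If the knockouts are equal or brighter overall, I'll stop expecting a drop.

I'll book the sorter now and answer the group's question from the abasic site counts.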